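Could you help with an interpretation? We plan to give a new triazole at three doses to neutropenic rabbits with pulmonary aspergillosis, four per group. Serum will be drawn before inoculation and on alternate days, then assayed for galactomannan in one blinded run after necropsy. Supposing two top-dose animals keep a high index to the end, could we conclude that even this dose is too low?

Not from that alone. Your schedule reveals each animal's starting value only once the animal has been used. Whenever a response is measured by a falling signal, a subject with high, unrelated background looks like one that didn't respond, and finding out late leaves you nobody to put in its place.

Some uninfected rabbits have a galactomannan index above 3 that stays high, for unknown reasons. If your two were like that, you would underrate the drug and probably set its exposure target too high. Their baselines and lung findings would help you tell, but excluding them would halve the group. Subtracting baseline is unreliable, because near saturation the assay can hide real change.

So read the baselines while rabbits can still be replaced. Assay serum during acclimatization, before catheter surgery, against a cutoff fixed beforehand, starting from 0.5 and checked against your uninfected animals. Confirm positives on fresh serum and replace those that persist. Test again within a day before inoculation, and randomize only with those results in hand. Everything drawn afterward can go into your blinded run.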